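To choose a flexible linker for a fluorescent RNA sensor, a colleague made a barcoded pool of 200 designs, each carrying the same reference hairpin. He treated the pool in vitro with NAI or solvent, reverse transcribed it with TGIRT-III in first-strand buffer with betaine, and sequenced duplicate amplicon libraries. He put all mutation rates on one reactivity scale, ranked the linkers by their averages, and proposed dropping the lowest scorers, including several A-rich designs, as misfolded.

Those designs should stay in until he checks the adenine response. Although adenine is a strong responder in many SHAPE protocols, it can be the weakest when TGIRT-III reads NAI adducts as mutations. His ranking may therefore penalize open linkers simply for containing more A.

At positions with at least 1,000 reads in both libraries, he should subtract the solvent mutation rate from the treated rate. He should then divide the mean increase at A by the mean at the other bases, separately for each duplicate. Evidence for the deficit is limited to one protocol, so its size in this pool must be measured.

Next, he should compare bases at exposed, unpaired positions in the reference hairpin, or in identically probed rRNA if the hairpin offers too few. Weak adenines there implicate the assay. If paired and unpaired adenines still separate, he can try normalizing each base separately. Otherwise, he should leave adenines out. Any correction must improve agreement with the known structure. Before discarding a linker, he should confirm that it also scores poorly on C, G and U alone, and mark it unresolved if too few remain.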